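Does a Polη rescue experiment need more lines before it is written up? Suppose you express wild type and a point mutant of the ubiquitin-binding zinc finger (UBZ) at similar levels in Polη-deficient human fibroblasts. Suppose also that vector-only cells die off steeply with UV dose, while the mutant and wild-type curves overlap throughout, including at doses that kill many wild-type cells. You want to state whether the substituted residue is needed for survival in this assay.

Look first at whether the mutant fails. Extra constructs become necessary when poor rescue is being used to argue that the UBZ is required. An ectopic UBZ point mutant can build up poorly on chromatin in these cells and perform much worse than a nuclear-targeted truncation with no UBZ, so a failure calls for both designs and a fractionation.

Your mutant rescues as well as wild type. There is no survival defect to misattribute, and no hidden rescue for a truncation to uncover. The vector control shows that the assay detects missing Polη, and similar protein levels make the comparison fair.

Finish in the ordinary way. Normalize each line to its unirradiated control, plot the independent repeats with their uncertainty, and show the expression blot. Keep the claim to the residue and conditions tested, since the curves do not establish that all ubiquitin binding is gone or what would happen at native expression.

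Make no additional lines for this question, and conclude that the residue is dispensable for UV survival in this assay.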